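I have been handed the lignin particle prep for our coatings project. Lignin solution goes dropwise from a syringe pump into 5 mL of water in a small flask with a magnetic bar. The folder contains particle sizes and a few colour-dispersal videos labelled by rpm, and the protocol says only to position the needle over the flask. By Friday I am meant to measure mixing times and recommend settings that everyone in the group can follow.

My first thought is to time one speed and scale inversely for the rest. That won't do: doubling speed can cut mixing time three- to fivefold. More importantly, nobody has specified the needle height. A fall of a few centimetres can cut the time five- to eightfold, perhaps by driving the drop into the circulation. With weak stirring it may give nothing, so I have to vary both together.

I'll use 0, 1.5 and 3.5 cm, measured from the liquid surface and clamped, at each of 200, 400 and 800 rpm. The flask, bar, volume and drop size stay fixed.

To reduce reflections, I'll stand the flask in a flat-sided water bath and light it from behind. I'll fill it with 5 mL of acidified methyl red and thymol blue solution, then add one drop containing equivalent base. Filming at 240 frames per second, with four repeats per condition, means 36 videos.

For every frame I'll calculate the standard deviation of normalised green intensity within one fixed region. The average over the last ten frames gives the fully mixed value. Mixing time runs from drop entry until the signal has completed 95% of its approach to that value. I'll plot every replicate, because a gap of two seconds is no secure ranking if repeats scatter by several.

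Next I need real lignin batches at the promising settings, with size, polydispersity and yield for each. The fastest mixing could lose material, so a middle setting may win. I'll keep flow rate Q and bore d unchanged too. That fixes needle wall shear rate, 32Q/(πd³), which would matter if we later fed a shear-sensitive protein.

The ratios I'm expecting rest on one geometry and a surrogate liquid, so my own measurements take priority. Single drops may not represent sustained feeding, and I'll recheck at our working feed rate. The final protocol will state height and rpm side by side.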